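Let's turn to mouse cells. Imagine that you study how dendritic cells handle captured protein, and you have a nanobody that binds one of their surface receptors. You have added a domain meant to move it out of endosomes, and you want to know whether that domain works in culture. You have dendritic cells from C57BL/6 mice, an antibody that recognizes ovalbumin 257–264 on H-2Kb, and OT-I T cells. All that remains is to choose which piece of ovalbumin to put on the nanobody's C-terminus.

Most people put the stop codon straight after residue 264 to make processing easy, and that can let the epitope bypass processing altogether. With its C-terminus finished, a fused epitope can load MHC-I on the outside of the cell. Your T cells might respond beautifully to a nanobody that never got in. Controls can reveal this, but only a different construct removes it.

So, first, put about 15 native residues between your linker and the epitope, beginning near 242. A bare epitope on a glycine-serine linker may not be presented.

Second, and this matters most, carry on through the native sequence to about 277–280. Now the proteasome has to make the final cut. Why not add just one residue? That would block outside loading, but very short tails seem to be poorly removed. You want at least seven, and ideally 13–16.

Third, screen several tails. These numbers come from one human HLA epitope on one antibody platform, and the mechanism is inferred, so your mouse system may differ. Give cells each fusion for 3 hours at 4 °C, and give separate cells 18 hours at 37 °C. Start around 4 µM for staining, or 0.2–1 µM for T cells. Keep the strongest construct that works warm and is silent cold.

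Finally, check the route, especially since dendritic cells can cross-present protein unaided. To credit your domain, you want background from the escape-deficient nanobody and from receptor-negative cells bearing H-2Kb. Knocking out TAP should cut presentation substantially. Blocking the proteasome, ERAP1, or ER-to-Golgi transport should almost eliminate T cell activation, while pulsed minimal peptide still works. If inhibition is only partial, suspect a mixture of routes. And measure interferon-gamma in those wells, because drug toxicity will confuse a killing assay.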